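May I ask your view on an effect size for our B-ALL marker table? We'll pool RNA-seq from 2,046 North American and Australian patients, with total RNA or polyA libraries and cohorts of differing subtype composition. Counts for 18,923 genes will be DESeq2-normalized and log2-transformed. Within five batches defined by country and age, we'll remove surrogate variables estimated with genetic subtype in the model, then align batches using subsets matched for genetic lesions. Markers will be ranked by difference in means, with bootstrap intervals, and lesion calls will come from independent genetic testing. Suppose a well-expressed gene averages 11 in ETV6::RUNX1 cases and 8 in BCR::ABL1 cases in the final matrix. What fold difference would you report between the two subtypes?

I'd report about eightfold higher expression in ETV6::RUNX1 than in BCR::ABL1, with your bootstrap interval back-transformed. The difference is 3 log2 units, so the ratio of geometric means is 2³ = 8, and any small pseudocount hardly matters for a well-expressed gene.

Could the correction have eaten into that difference, given that the cohorts have different subtype mixes? That would happen if you centred whole batches without regard to subtype. But your surrogate variables are estimated with subtype in the model, and the batches are aligned on lesion-matched subsets, so composition shouldn't be mistaken for a technical shift. The labels also come from independent testing. Eightfold can go in the table.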